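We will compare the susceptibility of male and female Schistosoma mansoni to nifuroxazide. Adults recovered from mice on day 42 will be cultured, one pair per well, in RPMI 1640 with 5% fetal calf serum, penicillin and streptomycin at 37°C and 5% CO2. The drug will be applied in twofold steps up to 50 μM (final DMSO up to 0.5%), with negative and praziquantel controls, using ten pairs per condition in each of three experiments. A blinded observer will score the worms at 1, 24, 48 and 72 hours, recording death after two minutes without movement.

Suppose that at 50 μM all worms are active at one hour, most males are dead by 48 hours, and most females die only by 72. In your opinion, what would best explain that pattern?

My first thought is that the female lies inside the male's gynaecophoric canal, so she might simply receive the drug later. But nifuroxazide is small, about 275 Da, and would diffuse through a few hundred micrometres of water in roughly a minute or two. Even a hundredfold slowing in tissue gives hours, against an exposure lasting days. The canal is also unsealed, and sick males tend to release their partners. Could the male consume the drug first? Assuming 1–2 mL per well, there are 50–100 nmol in a volume thousands of times his own, so he would need very rapid, sustained uptake to protect her for a day.

I also wonder about DMSO, but adults generally tolerate 0.5% for 72 hours, and this medium should support one pair that long. Active worms of both sexes in solvent-matched controls would settle that.

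Then I ask how large the lag really is. Deaths at 46 and 52 hours would be recorded a full day apart, so the schedule establishes the order much better than the size of the difference. Activity at one hour, followed by death over days, fits accumulating injury, plausibly from reactive nitrofuran metabolites, rather than the rapid paralysis caused by praziquantel.

My best explanation is therefore that nifuroxazide acts slowly and males are somewhat more susceptible, with physical shelter making at most a modest contribution. Sex differences in tegumental uptake, drug activation or antioxidant defence could underlie that, although these observations cannot choose among them. I would report that males die earlier at 50 μM in worms cultured as pairs, and use the dilution series to compare LC50 values at each time. I would also record when pairs separate and, before calling the difference intrinsic, test separated worms, where I expect the same order to hold.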